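Dear colleague,

A smooth muscle stain is supposed to help identify invasive prostate cancer by showing which glands have lost their wrapping. In mice whose tumours are driven by MYC, though, glands often shed it before any cell invades. The stain alone makes the disease look further along than it is.

A gene editor's reporter is supposed to identify repaired cells. Given its own promoter, it can glow where the repair protein is barely made, possibly by suppressing the native promoter. Sorting more glowing cells won't help. Both readouts record a beginning and get read as a completion.

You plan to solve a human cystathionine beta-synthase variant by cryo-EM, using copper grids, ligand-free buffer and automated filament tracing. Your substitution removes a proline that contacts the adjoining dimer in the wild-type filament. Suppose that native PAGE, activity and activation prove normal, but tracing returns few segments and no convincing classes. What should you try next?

Ask what made you expect filaments. It would be evidence from earlier stages of assembly, which remains reassuring when a later stage fails. Your gel bands, like the unwrapped glands, show partial progress. Your activity, like the glow, can arise independently of what you want, since dimers catalyse and accept activation. You might therefore blame the grids and throw away good data.

Unlike the gene editor, you may need no redesign, because your structure could already be in those images. An interface variant with wild-type biochemistry can be almost entirely free dimers on grids. The evidence is slim, but your proline's position is reason to look, and a reduced melting temperature would add to it. Repick with dimer-sized blobs, a box 1.5–2 times the longest axis and no helical symmetry. Add a larger pick for tetramers and inspect reference-free classes. Then freeze wild type at identical concentration in the same buffer, to check that its filaments survive your preparation.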